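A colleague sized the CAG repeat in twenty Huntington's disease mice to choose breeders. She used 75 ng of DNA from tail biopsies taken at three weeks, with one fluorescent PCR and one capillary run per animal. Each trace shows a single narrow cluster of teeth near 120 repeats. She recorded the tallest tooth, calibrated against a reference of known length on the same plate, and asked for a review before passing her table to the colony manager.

The table can go to the colony manager as it is.

A single reaction becomes unreliable when the aim is to locate small local peaks within a broad, somatically expanded distribution, such as that of aged striatum. Each bump there represents a small share of the input and may descend from very few successfully amplified templates. Its position and height can change between tubes, so every animal needs independent PCRs.

These samples, however, are tails from three-week-old mice, and each gives one narrow cluster. Nearly all the templates have about the same length, so whichever ones amplify, they will produce much the same mode. The surrounding teeth are ordinary stutter, and she rightly did not list them as separate populations.

One PCR per mouse, read at the tallest tooth and calibrated against the reference, is the appropriate measurement of inherited length. The usual sizing uncertainty of about one repeat should not affect the choice of breeders. Only a weak, saturated or otherwise failed run would need repeating.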